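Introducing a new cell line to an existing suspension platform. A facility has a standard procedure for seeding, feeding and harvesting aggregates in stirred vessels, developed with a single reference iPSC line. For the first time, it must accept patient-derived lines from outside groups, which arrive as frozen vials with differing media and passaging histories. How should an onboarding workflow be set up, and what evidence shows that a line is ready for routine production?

Use a staged workflow that brings each line into your standard adherent culture before testing it in suspension, with the reference line as a control. Allow roughly three months.

1. Before shipment, obtain consent and transfer documents, donor screening, culture history and at least two vials.
2. Thaw in quarantine using the sender's medium and matrix. Test mycoplasma, sterility, STR identity and karyotype, and freeze backups early.
3. Adapt to your conditions over two or three passages, changing medium and passaging method separately.
4. Make and test master and working banks.
5. Run your standard process at small scale. If it underperforms, try two or three seeding densities and stirring speeds, tracking day 1 survival, aggregate size and expansion.
6. Confirm over three to five serial suspension passages, then in three independent production runs.

Set acceptance criteria beforehand from your reference data. Reasonable starting points are at least 90% viability, over 85 to 90% OCT4 and TRA-1-60 positive cells, aggregates mostly below 300 µm, and consistent expansion that meets demand. After suspension culture, confirm identity, the patient's variant, differentiation into the intended lineage and genomic stability, including 20q11.21 gain, which karyotyping usually misses.

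A slow but consistent line can pass with its own documented settings, whereas one that suddenly speeds up needs genetic retesting. If a line fails, request another clone or keep it adherent.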